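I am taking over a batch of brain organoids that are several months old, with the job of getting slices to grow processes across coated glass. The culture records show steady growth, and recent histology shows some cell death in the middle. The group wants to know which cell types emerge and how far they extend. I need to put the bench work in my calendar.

I must cut and plate on the same day, with only 1–3 hours of incubator recovery between. Slicing ahead to spare the centres is tempting, but slices left floating for even a few days can fail to attach. The necrotic core usually drops out anyway, leaving a viable ring that sticks and sprouts. I will therefore leave the organoids whole until about five days before I need outgrowth, and plate anything with a healthy rim. Nobody has established an exact time limit, so before allowing a wait I would compare fresh and held slices from one batch.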